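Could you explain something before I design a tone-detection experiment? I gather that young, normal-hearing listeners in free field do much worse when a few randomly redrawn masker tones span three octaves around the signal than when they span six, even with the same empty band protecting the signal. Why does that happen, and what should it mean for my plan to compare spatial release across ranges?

The cause is unknown. With four tones at 45 dB SPL each and a ±1/3-octave protected band, thresholds average about 20 dB higher for the narrower range. Density arithmetic, 10 log10(old width/new width) in octaves excluding that band, predicts only about 4 dB.

Listeners might lose the ability to hear the signal as a separate sound. Alternatively, tones that land beside the protected band more often might mask more than their average energy implies. The 20 dB also isn't a like-for-like figure, since listeners, practice and density vary along with range and could contribute.

Start by interleaving quiet, broadband, narrow and density-matched broadband conditions in a few people, using co-located sources and allowing for matching's higher total level. If matching closes the gap, control the tones near the signal. Only a gap that vanishes without matching justifies dropping the allowance.

You can plan without settling the mechanism. Leave room for a 20-dB rise, possibly more when co-located, interleave the ranges in the same listeners, and take co-located minus separated threshold within each range.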